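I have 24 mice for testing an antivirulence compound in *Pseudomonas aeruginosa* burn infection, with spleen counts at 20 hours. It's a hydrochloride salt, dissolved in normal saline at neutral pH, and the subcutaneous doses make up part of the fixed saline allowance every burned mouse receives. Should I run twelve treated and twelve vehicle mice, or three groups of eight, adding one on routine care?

Run two groups of twelve. Relying on a vehicle group alone can mislead when the carrier is itself therapeutic, because it leaves the drug less disease to treat. That happens with 5% DMSO/40% PEG400: the PEG inhibits *P. aeruginosa*, and the mixture can lower organ counts and inflammation from a distant injection site. Matching cannot undo that, which is why inactivity comes before solubility.

But masking needs the vehicle to add something active, and yours adds nothing to standard care. Every mouse gets the same saline total, so a routine-care group would essentially duplicate your controls while shrinking the groups that matter. Keep the saline formulation, randomise the mice, inject both groups on the same schedule, and compare their spleen counts directly.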